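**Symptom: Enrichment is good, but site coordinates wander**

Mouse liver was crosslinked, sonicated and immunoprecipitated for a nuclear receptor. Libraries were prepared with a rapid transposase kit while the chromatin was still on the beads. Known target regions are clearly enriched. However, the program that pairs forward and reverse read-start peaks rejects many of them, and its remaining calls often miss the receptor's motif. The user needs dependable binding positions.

**Likely cause:** On-bead tagmentation can leave each strand's 5′ ends on both sides of a site and favor long inserts. Peak pairing requires forward ends on the left and reverse ends on the right.

**Check:** The evidence for this covers few factors, so test your own libraries. Plot the strands separately around strong, isolated motifs in 200 bp and 2 kb windows, since the narrow view hides shoulders. Subtract background and calculate:

(forward ends left of the motif + reverse ends right of it)/(all ends in the window)

A value near 1 means clean separation, and 0.5 means complete mixing.

**Remedy:** Repeat the ChIP with short sonicated fragments and ligate adapters to their ends. Elute, reverse crosslinks and purify first. Then end-repair, A-tail, ligate with T4 DNA ligase and index by PCR. Remove dimers while retaining short inserts.

**What will not fix it:** Extra Tn5 does little for the shoulders, and correcting for the 9 bp duplication cannot separate the strands.

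**If you cannot repeat:** Use fragment-coverage summits and measure their error against isolated motifs.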